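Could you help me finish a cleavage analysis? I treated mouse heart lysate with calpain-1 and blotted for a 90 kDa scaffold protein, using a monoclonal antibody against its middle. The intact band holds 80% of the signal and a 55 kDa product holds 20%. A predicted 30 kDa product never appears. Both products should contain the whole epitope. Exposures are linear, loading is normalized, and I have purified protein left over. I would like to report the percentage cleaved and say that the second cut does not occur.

Both claims need a comparison with an antibody-independent measurement first. Even after denaturation, forms that share a complete epitope can give very different signals per molecule. Linear exposures and loading normalization leave that difference untouched. Evidence for the effect is qualitative and comes from one protein, so measure its size and direction for yours.

1. Digest your purified protein with 0.01, 0.1, 1 and 10 U/ml calpain, and choose doses where each product accumulates.

2. Split each digest between a Coomassie gel and a blot. This is the decisive comparison, because an epitope-containing fragment that stains clearly but blots faintly exposes a blind spot. Include antibodies against both ends if possible.

3. Identify the bands by mass spectrometry, comparing peptide coverage with the intact protein, since migration can mislead. Confirm cut sites by deleting about six surrounding residues.

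4. Run dilutions within both methods' linear ranges. For each form, calculate n = C/M, its Coomassie intensity divided by its sequence-calculated mass. Its response factor is r = W/n, where W is blot intensity at the same load. Dye binding varies, so the factors are approximate.

5. Spike the digest into already denatured heart lysate. Under your usual blotting conditions, verify the factors and find each fragment's detection limit.

6. Convert each experimental intensity I using percentage = 100 × (I/r)/Σ(I/r), which covers only the forms tracked. Check that this recovers the stained composition of a separate digest. If the factors agree within error, your raw fractions suffice. For a barely visible fragment, use another antibody or targeted mass spectrometry of gel slices.

The missing 30 kDa band remains inconclusive unless a meaningful spike of that very fragment is visible. The 55 kDa band cannot serve as its control. Also titrate calpain separately in lysate, which can need roughly tenfold more enzyme, and remember that these digests do not establish cleavage in living cells.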